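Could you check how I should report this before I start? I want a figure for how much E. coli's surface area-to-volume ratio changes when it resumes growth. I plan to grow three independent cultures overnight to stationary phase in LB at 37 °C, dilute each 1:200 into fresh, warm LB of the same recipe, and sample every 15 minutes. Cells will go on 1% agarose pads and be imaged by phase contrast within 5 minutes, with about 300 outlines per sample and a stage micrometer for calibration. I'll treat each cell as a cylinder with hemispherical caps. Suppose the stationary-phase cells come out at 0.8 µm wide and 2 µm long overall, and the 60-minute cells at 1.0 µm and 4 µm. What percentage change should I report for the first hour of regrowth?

Your ratio depends mostly on width, and phase contrast locates width from a diffraction-blurred change in optical thickness. The micrometer fixes the scale but not that edge. However, a shared edge error largely cancels: if every dimension were overestimated by 0.1 µm, the calculated change would shift by only about two percentage points.

An error that differs between samples matters more, since stationary cells are denser and could be outlined differently or respond differently to the pad. A differential width error of 0.05 µm would shift the answer by roughly four points. If the cells merely lengthened without widening, you would see a fall of about 7%, but faking the whole 0.2 µm of widening is implausible with consistent focus, segmentation and pads of roughly matched osmolarity. Widening is also expected on return to rich medium.

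With overall length L and width w, area is πwL and volume is πw²(L − w/3)/4. Stationary cells give 5.03 µm² and 0.871 µm³, or 5.77 µm⁻¹, and the 60-minute cells give 12.57 µm² and 2.88 µm³, or 4.36 µm⁻¹. Report a decrease of about 24% over the first hour, calculating the ratio cell by cell for your real data and averaging within each culture.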